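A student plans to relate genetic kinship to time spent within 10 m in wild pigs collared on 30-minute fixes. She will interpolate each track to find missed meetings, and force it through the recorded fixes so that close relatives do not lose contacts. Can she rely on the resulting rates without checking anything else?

**Does interpolation find contacts that fixes miss?**

Yes. It yields more contacting pairs, although in one or more pig populations it also lowers some group-mates' rates.

**Does forcing make checks unnecessary?**

No. It has not been shown to improve accuracy, and it reinstates any false raw contacts.

**What should she do?**

She should compare raw and unforced interpolated rates pair by pair, then rescore declines under identical rules. Where losses persist, she should report both rates and relate each to kinship, even if forcing erases the difference.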